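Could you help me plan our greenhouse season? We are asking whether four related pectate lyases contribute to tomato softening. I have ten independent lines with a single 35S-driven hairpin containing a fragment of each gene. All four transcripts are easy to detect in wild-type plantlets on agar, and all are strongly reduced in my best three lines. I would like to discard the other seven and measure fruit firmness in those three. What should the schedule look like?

Keep all ten until you have measured each target in ripening fruit. Your present results describe plantlets on agar. Even with a constitutive hairpin, a gene that is well silenced in one setting may escape in another, or rise above wild type, possibly because family members regulate one another. This warning rests on limited evidence from fungi, and comparing your plantlets with fruit will show whether it applies to your construct.

1. Sample wild-type fruit through ripening in the same greenhouse. Pick an early and a later stage that together catch the rise of all four transcripts.
2. Grow the ten lines beside wild type and an empty-vector line. At both stages, collect pericarp from at least three separate plants of each, and note any growth defects.
3. Run a separate qPCR assay for each target and for the untargeted pectate lyases. Place the primers outside the cloned fragments so that they cannot amplify the hairpin transcript.
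4. Subtract the mean Cq of references that are stable during ripening from each target Cq to get ΔCq. Subtract the ΔCq of wild-type fruit at the same stage to get ΔΔCq. With efficiencies close to 100%, expression relative to wild type is 2^(−ΔΔCq).
5. Choose your lines from these fruit values, looking at each gene in turn. A family average could hide one that has gone up. Consider how abundant that transcript is as well as its fold change.
6. If one gene stays high in all ten lines, rebuild the construct or draw conclusions only about the others.

When you test firmness, measure the transcripts again and assay total pectate lyase activity if you can, since activity may fall much less than RNA does. Trust an effect only when independent lines share it. If a target has escaped, ordinary softening will not rule out a role for the family.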